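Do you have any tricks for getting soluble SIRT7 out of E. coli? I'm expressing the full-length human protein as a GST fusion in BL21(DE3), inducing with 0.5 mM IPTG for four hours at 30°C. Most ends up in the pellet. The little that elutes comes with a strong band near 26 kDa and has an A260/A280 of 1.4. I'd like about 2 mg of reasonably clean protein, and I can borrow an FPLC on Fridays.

I'd induce cold, lyse in high salt and finish on a heparin column. SIRT7 is very basic, and your ratio of 1.4 indicates bound nucleic acid. The 26 kDa band is almost certainly free GST from proteolysis or incomplete translation.

Use Rosetta 2(DE3) if available, to cover rare codons, and start with 4 litres. Grow to an OD600 of 0.6, cool, then induce with 0.1 mM IPTG for 18 hours at 16°C, adding 50 µM zinc sulfate for the structural zinc site.

Lyse in 50 mM HEPES pH 7.5, 500 mM NaCl, 10% glycerol and 1 mM TCEP with EDTA-free protease inhibitors. Include a salt-tolerant nuclease with 5 mM magnesium chloride, since ordinary Benzonase works poorly at this salt concentration. Bind the cleared lysate to 2 ml of glutathione resin for two hours, wash with 20 volumes containing 1 M NaCl, then return to 300 mM. Cleave on the resin overnight on Thursday if you have a protease site, or elute with 20 mM glutathione at pH 8.

On Friday, dilute to about 200 mM NaCl just before loading the heparin column, then run a gradient to 1 M. Free GST should flow through, although some will stay dimerised with any uncleaved fusion. Cleaved SIRT7 runs near 45 kDa. Pool clean fractions with a ratio near 0.6 to 0.7, and freeze aliquots with at least 300 mM salt and 10% glycerol.

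Before scaling up, compare soluble and pellet fractions from 50 ml cultures and estimate the yield on a little resin. If it's still mostly insoluble, switch to His-MBP or His-SUMO. If truncation dominates, a C-terminal His tag lets you select full-length protein.

Don't discard a clean prep because it seems inactive. SIRT7 is stimulated by nucleic acids and works much better on nucleosomes than on simple acetyl peptides.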